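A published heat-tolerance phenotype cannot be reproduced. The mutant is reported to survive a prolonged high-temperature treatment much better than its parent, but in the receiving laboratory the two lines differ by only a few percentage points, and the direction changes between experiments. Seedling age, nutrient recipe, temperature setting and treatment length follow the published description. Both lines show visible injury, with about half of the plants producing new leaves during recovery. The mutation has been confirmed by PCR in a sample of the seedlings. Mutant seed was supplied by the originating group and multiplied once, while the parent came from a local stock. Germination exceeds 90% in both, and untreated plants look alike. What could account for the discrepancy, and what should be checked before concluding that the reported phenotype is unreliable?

My first suspect is the comparison between seed stocks. The local parent may differ genetically from the line the mutant was made in, and the two lots were produced under different conditions. PCR confirms the mutation but says nothing about either problem. With about half the plants recovering, the treatment is already in a sensitive range, so simply making it harsher is unlikely to be the answer.

I would consider these causes, in order:

- The local parent may be a more tolerant substrain, or the original effect may come from a background mutation. Obtain the originators' own parent and compare the stocks with markers. Wild-type and mutant siblings from a backcross provide the stronger test.
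- Seed age and maternal environment can alter stress survival despite good germination. Multiply all lines side by side, then harvest and store them identically.
- The same settings may produce a different stress. Humidity, light, airflow, ramp rate and root temperature all matter, and the mutant's advantage may depend on one of them, especially if it involves transpiration. In young hydroponic rice, days of heat can fatally dehydrate shoots even with submerged roots, so a mutant that conserves water can lose much of its advantage in a more humid chamber. This may not hold for your material. Ask for these details and log humidity along with air and root-zone temperatures.
- The multiplied stock may be mixed or segregating. If your PCR only detected the mutant allele, test about 20 individuals for both alleles, including survivors and casualties.

The quickest way to separate these is to test four lots together: their parent, your parent, their original mutant seed and your multiplied seed. Randomise all four within at least four containers, use the published duration plus one shorter and one longer, and score blind using their survival criterion and recovery time. Repeat this three times.

If their pair differs while yours does not, the odd lot out identifies the seed problem. If neither pair differs, compare the lines at about 65% and near-saturated humidity, where a larger gap in drier air would point to water retention. Also send your seed to the originators, since success there would implicate conditions. I would doubt the phenotype only if matched material fails in both laboratories, with confidence intervals that exclude the published effect.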